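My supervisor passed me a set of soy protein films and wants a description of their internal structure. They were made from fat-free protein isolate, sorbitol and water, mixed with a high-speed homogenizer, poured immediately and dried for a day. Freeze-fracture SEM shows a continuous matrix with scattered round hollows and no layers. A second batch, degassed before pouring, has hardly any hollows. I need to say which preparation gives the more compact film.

Round features in a slowly dried protein film make me pause over what the micrographs can support. When such a film is cast from a wax emulsion, part of the wax can gather at the upper and lower faces while the fracture still appears seamless. Locating it then takes lipid-stained sections and inspection of each surface.

This recipe, though, consists of fat-free protein, sorbitol and water. The homogenizer was only mixing, and there is no lipid phase to migrate or to label with a fat-soluble dye. My question concerns holes, which are exactly the kind of relief that SEM shows well.

I'll therefore read the images in the ordinary way. I will compare fields at matched magnification from several films per batch, estimate the fraction of each section occupied by hollows, and note any cracks. Air whipped in during mixing is the natural explanation, given that degassing largely removes the features. Provided the replicates agree, I'll report that both preparations form a continuous matrix and that the degassed one is more compact.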